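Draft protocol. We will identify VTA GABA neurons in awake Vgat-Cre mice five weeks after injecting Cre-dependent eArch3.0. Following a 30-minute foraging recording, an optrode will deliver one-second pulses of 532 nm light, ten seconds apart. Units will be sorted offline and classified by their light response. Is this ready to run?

Comments. A stimulus is applied repeatedly, which raises the question of whether its effect endures. Some antifungal combinations, for example, reduce yeast counts for a day and then allow regrowth. Comparable escape would make responsive units look unresponsive.

In these neurons, the concern arises with sustained light, under which eArch3.0 can falter within a minute. Such experiments call for eNpHR3.0 and, since laboratories disagree, a persistence check. Spaced one-second pulses, however, are standard identification conditions, where Arch works well. No change is needed.

1. Deliver the pulses as drafted.
2. Shuffle light-on and light-off bins for each unit.
3. Accept units whose firing decrease exceeds 95% of the shuffled differences.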